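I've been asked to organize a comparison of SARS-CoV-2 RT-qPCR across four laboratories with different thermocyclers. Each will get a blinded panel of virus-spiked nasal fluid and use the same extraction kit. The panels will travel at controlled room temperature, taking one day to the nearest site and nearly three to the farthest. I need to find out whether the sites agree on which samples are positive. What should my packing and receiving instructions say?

I need to keep travel time from masquerading as a difference between laboratories. Viral RNA in spiked nasal fluid is stable for three room-temperature days in proteinase K water. That holds with QIAamp Viral RNA extraction, so I'll specify that kit everywhere.

Could I ship in water and let each site add enzyme? The RNA might last just as well, since intact particles and dilution could be what protects it. But everyone would have to open unheated tubes. Prefilling avoids that, and I needn't prepare the solution at the last minute, because the dilute enzyme stays active in water for at least 19 days.

The heating step leaves no detectable infectivity in cultured SARS-CoV-2. It isn't validated for nasal fluid, so I'll have the panels shipped and handled as infectious.

I'll fill each tube with 1 mL of water containing 0.4 mg/mL proteinase K and add samples on dispatch day. Within 72 hours, every site is to heat its sealed tubes under containment, 30 minutes at 37°C then 30 at 75°C, and extract 140 μL into 40 μL.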